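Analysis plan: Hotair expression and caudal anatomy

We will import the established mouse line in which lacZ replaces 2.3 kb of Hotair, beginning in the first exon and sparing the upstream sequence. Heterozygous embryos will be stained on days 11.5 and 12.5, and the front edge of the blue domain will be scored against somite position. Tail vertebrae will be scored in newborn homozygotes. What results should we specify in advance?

The 2.3 kb deletion from exon 1 identifies this as the Hotair allele that works as a knockout but fails as a reporter. We therefore expect altered tail vertebrae and no usable expression boundary. Predicting blue tail buds from the known RNA pattern would be wrong for this line, despite its intact upstream sequence.

The two outcomes will be analyzed separately. Homozygous skeletons will be compared with those of wild-type littermates, and a difference will not count as evidence that lacZ reports. Unstained tissue in this line will not be scored as lacking Hotair.

The expression aim needs the complete design that replaces 0.43 kb from exon 2 and retains exon 1 and intron 1. With it, we expect staining in the tail bud and genital tubercle. At each age, we will compare heterozygote staining with in situ hybridization for Hotair, using wild-type littermates as negative controls and a proven lacZ line as the positive control.

We will obtain the exon 2 allele and measure boundaries in it at each stage where the patterns match.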